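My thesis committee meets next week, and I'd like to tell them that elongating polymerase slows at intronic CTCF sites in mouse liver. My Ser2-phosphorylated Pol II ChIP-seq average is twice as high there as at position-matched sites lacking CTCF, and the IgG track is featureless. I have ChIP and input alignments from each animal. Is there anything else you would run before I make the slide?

Yes, average your inputs over both site lists. Starting material alone can peak two- to threefold at CTCF, even with featureless IgG and controls.

Tabulate central read counts as ChIP versus input and CTCF versus control, then run Fisher's exact test. If the odds ratio is near one, tell the committee you detect nothing beyond input. If it is greater, make sure input hasn't dropped locally. Because busy genes and promoters can beat input spuriously, claim slowing only with independent support, such as a sense-strand nascent transcription peak at the same position.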